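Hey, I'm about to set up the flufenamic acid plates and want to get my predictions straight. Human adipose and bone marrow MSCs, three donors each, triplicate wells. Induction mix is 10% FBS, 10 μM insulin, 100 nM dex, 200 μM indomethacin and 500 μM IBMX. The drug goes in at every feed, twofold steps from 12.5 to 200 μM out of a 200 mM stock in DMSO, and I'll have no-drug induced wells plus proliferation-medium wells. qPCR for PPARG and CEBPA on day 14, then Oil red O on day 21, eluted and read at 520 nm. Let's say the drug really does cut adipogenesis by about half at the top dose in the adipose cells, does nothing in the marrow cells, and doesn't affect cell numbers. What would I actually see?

You'd expect Oil red O in the adipose cells to fall with dose, reaching about half the induced control at 200 μM after subtracting the proliferation-medium background. The marrow cells should stay near their own induced control throughout.

The thing that could muddy that is DMSO, which rises with dose and can suppress adipogenesis over weeks. But 200 μM from a 200 mM stock is only 0.1%, falling to about 0.006% at the bottom dose. Appreciable inhibition generally takes several times your maximum, nearer 1%, so the solvent is very unlikely to create or hide a twofold effect.

The straightforward prediction holds. On day 14, adipose PPARG and CEBPA should be lower at the top dose, though not necessarily by exactly half, and still above the uninduced wells. On day 21, you should see fewer or less lipid-filled cells in an equally dense monolayer. Marrow transcripts and staining should be induced but flat across doses, and proliferation-medium wells should barely stain. Normalise within each donor, since their differentiation will vary considerably.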